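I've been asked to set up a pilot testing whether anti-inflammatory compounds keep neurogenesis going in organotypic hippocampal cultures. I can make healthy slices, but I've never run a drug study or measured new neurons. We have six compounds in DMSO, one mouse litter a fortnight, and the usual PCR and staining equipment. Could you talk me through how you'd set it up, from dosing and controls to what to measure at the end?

I'd screen each compound at one dose against vehicle, counting EdU-labeled new neurons. Use the first litter to confirm that neurogenesis declines in your cultures, comparing EdU pulses on days 0 and 7 with equal chases, and to check toxicity at three doses spanning each compound's published cellular potency.

- Culture 350 µm slices from P7 pups on inserts. Spread each pup's slices across treatments, with one treatment per well, balancing septal and temporal levels.
- Dose from the first day, since inflammation begins at slicing and neurogenesis falls within days, and renew at each feed, three times weekly. Keep DMSO identical throughout, at 0.1% or less.
- Include vehicle, untreated and, if it isn't among your six, minocycline at about 10 µM as a comparator.
- Give 10 µM EdU for 24 hours on day 7 and fix on day 14.
- Count cells positive for both EdU and Prox1 in dentate confocal stacks, blind. Prox1 confirms granule identity, since many dividing cells will be glia. Add DCX to show immature neurons.
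- On sister slices, check death with propidium iodide and inflammation with Iba1 staining or Il1b and Tnf qPCR.

Judge rescue by the counts rather than qPCR. Neurod1 mRNA can stay flat in slices while neuron production collapses, and anti-inflammatory drugs can shift Dcx mRNA out of step with other measures of neurogenesis.

Run at least three litters, averaging slices within each pup and treating litter as a block. Keep one serum lot, as serum affects neurogenesis, and try serum-free medium with B27 if baseline counts are too low. Take the best two compounds into a dose response, with a three week chase and NeuN to test maturation.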